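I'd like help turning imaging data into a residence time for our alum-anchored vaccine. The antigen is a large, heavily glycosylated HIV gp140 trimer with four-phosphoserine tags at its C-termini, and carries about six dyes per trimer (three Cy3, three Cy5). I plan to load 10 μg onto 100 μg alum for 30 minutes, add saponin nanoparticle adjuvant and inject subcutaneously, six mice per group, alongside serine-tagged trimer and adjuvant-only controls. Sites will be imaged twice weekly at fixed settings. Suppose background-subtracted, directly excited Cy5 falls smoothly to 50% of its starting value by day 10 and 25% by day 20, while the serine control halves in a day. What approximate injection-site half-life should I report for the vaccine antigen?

You are following dye-labelled trimer, so the number applies to the vaccine only if six dyes leave its retention essentially unchanged. For that to fail, they would have to disrupt anchoring, add appreciable binding of their own, or destabilise the protein enough to speed its loss.

None of these is likely at this labelling level. Six cyanine dyes add roughly 4 to 6 kDa to a glycoprotein of several hundred kilodaltons, or about 1 to 2% of its mass. With the usual amine chemistry, they occupy a handful of its many lysines, and six modifications spread over three subunits are unlikely to unfold it. Anchoring comes from twelve phosphoserines per trimer exchanging with hydroxyl groups on the alum surface, and labelling does not modify those phosphates. A dye might cover part of an epitope on some molecules, but that has little bearing on how long they stay at the site.

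Your serine control also helps. It carries the same dyes and halves in a day, so the dyes are not enough to hold the protein in place for weeks. The much slower loss of the phosphoserine version shows that its anchors are working. Exciting Cy5 directly also means that the readout does not depend on changes in energy transfer from Cy3.

The decay itself is straightforward. The signal halves by day 10 and halves again by day 20, as expected for a single exponential with a rate constant of about 0.069 per day.

**Report an injection-site half-life of approximately 10 days**, measured by fluorescence, compared with about one day for the serine-tagged trimer. Fit each mouse separately and give the group mean with a confidence interval from the six animals. If you also want a mean residence time, divide the half-life by 0.693, which gives about 14 days.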